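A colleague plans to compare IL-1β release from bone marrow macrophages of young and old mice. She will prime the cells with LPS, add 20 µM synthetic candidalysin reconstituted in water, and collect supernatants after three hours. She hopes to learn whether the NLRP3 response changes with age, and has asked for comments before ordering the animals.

Her readout may not reflect dissolved peptide. Water leaves candidalysin particulate, and in THP-1 cells that preparation is around ten times less cytotoxic than a DMSO one. Its IL-1β release depends on NLRP3, unlike release by 1 µM peptide from DMSO. This may not carry over to mouse macrophages, and findings vary among laboratories. She should start with powder dissolved in neat DMSO and titrate around 1 µM with matched vehicle. Before interpreting any age difference as NLRP3 activity, she should check her lot for particles and test both preparations with MCC950.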